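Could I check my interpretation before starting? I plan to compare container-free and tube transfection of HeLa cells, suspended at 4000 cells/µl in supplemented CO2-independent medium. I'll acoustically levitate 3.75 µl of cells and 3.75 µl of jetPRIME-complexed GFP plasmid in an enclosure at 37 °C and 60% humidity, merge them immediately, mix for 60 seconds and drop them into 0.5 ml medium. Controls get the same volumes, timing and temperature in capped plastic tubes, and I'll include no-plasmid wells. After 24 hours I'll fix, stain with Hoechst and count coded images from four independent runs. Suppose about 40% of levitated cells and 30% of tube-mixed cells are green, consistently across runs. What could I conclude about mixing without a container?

The first thing I'd wonder about is evaporation, since only the levitated sample is open to the air, and concentrating its salts and complexes could change uptake. The merged 7.5 µl drop is about 2.4 mm across. At 37 °C and 60% humidity, I'd estimate a loss of roughly 0.1 to 0.3 µl in a minute, allowing for acoustic airflow. That raises concentrations by only a few percent and cools the drop by several degrees, both briefly, before it is diluted nearly seventyfold in medium. HeLa cells tolerate that easily, and the amount of DNA per cell is unchanged. It would take many minutes of levitation to impose a substantial osmotic stress, so drying isn't a plausible explanation for your difference.

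The rest of the comparison is sound. Volumes and timing match, no-plasmid wells set the threshold for green, Hoechst gives you the denominator, and coding protects the counts. I'd analyse the four runs as paired replicates and report the mean difference with its confidence interval. Levitation removes the wall and stirs the drop acoustically at the same time, so the result belongs to the method as a whole.

With a consistent 40% against 30%, you could conclude that container-free mixing by levitation transfects HeLa cells successfully and, under these conditions, more efficiently than tube mixing, by about ten percentage points, or a third in relative terms.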